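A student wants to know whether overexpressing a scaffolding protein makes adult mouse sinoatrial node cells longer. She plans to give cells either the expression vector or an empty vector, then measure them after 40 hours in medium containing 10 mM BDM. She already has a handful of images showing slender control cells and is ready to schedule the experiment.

**1. Will her controls provide a stable baseline?**

Probably not. Apart from a few fresh-looking cells, BDM cultures shorten and round like unsupplemented ones, so apparent growth could merely reflect slower deterioration.

**2. What should both groups receive instead?**

They need 20 µM (S)-nitro-blebbistatin, which sustains length and spindle fraction. Roughly 6.5 µM blebbistatin sustains length but loses some spindles.

**3. What should she verify first?**

Because reports conflict, she should test supplements against unsupplemented medium, measuring midline length and 100 × elongated cells / all cells across random fields at 0 and 40 hours.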